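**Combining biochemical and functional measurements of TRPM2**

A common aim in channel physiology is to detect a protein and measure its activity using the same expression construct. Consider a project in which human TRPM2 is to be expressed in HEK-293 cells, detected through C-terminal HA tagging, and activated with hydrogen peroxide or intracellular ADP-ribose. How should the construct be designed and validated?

The construct should carry a single HA epitope, with a stop codon directly after it. The familiar triple tag is attractive for its sensitivity on blots, but it almost eliminates this channel's calcium response to peroxide. The two additional repeats are chiefly responsible, probably by disturbing the NUDT9H domain required for gating. The triple-tagged channel also produces only small currents, even at 0.6 mM ADP-ribose. With one epitope, the peroxide response is largely recovered and 0.2 mM ADP-ribose evokes robust currents.

Validation must include function. Neither molecular weight nor surface labeling exposes the defect, because the impaired protein is full-sized and reaches the plasma membrane. Nor should the single-copy version be presumed identical to wild type.

Prepare tagged, untagged and mock transfections in parallel, and compare their Fura-2 responses to 10 mM H2O2. Next, compare current divided by cell capacitance, holding pipette ADP-ribose and calcium constant. Finally, verify that the lone epitope is detectable. If the signal is weak, keep the single copy and begin by adjusting blot conditions or protein loading.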